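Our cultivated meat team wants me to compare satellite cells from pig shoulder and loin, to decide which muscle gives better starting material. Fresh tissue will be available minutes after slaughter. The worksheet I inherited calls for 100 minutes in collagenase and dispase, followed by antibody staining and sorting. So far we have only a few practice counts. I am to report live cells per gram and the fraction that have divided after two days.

Both readouts could end up reflecting how well the cells tolerate isolation. In mouse muscle, digestion turns on p38 and JNK within 40 minutes, costing survival and later growth. Cooling the finished suspension would not reverse that, so I need protection from the outset.

I will put 10 µM SB202190 and 2.5 µM SP600125 into the enzymes and the lysis, staining, sorting and collection buffers. The transport medium and washes get a tenth as much. After 20 minutes at 37 °C, I will decant the freed cells into ice-cold HBSS/BSA with the full dose. The settled tissue gets fresh digestion mix for a final 20 minutes, and then I will pool the two.

I cannot assume that this carries over to pigs, and I will need gates validated for pig cells. I will first divide one sample between inhibitors and DMSO, looking for reduced phospho-HSP27 and phospho-c-JUN and improved viability. If the tougher tissue releases little, a time course will identify the shortest workable digest, which I will use for both muscles.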